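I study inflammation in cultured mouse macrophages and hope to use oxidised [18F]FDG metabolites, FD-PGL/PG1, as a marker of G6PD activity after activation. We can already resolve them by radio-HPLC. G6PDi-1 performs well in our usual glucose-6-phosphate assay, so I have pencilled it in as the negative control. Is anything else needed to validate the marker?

A compound that blocks glucose-6-phosphate oxidation can push FDG metabolism the opposite way. G6PDi-1, like DHEA, can boost uptake and FD-PGL/PG1, so your negative control might give the strongest signal. You could then discard a peak that really depends on G6PD, since knocking down that enzyme can sharply lower it while H6PD knockdown has little effect.

Build the validation around separate knockdowns of those two enzymes. Immunoblot both at around 72 hours, then label intact macrophages for an hour in 1 g/L glucose. Express FD-PGL/PG1 as a share of total peak area, and multiply by uptake per cell to estimate its amount. Call it G6PD-dependent only if G6PD depletion reduces it.

Run G6PDi-1 and DHEA alongside as treatments of unknown direction. Test them against vehicle in lysates too, supplying FDG-6-phosphate or glucose-6-phosphate at 30 mM with 0.6 mM NADP+ and monitoring 340 nm. Avoid equating more tracer product with more native glucose flux.

This guidance comes from limited cancer-cell work, and reports conflict, so use these controls to see whether macrophages follow it.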